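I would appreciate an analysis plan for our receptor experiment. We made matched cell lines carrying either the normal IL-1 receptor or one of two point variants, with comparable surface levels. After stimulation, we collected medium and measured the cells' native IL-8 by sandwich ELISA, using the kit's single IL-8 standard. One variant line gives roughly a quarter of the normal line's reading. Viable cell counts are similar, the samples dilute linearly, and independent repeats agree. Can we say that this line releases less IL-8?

Your numbers arise when one antibody holds IL-8 on the plate, another detects it, and the standard curve translates that signal into concentration. Comparing samples this way requires the measured protein to respond equally in all of them.

That can fail when the captured molecules are themselves different variants. They may give unequal signals even with similar affinity for each antibody, possibly because capture changes the detection site, and each then needs its own calibrator. Your substitutions are in the receptor. The molecule on the plate is the same native IL-8 from every line, so the kit standard is suitable throughout.

Proceed with the ordinary analysis. Fit a four-parameter logistic curve, interpolate the wells within its working range, and multiply by their dilution factors. Average technical replicates, normalize to viable cell count, and compare lines using the independent experiments as your replicates. Present each variant relative to the normal line, with a confidence interval.

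Yes, you can report that this line releases about a quarter as much IL-8 under your stimulation conditions.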